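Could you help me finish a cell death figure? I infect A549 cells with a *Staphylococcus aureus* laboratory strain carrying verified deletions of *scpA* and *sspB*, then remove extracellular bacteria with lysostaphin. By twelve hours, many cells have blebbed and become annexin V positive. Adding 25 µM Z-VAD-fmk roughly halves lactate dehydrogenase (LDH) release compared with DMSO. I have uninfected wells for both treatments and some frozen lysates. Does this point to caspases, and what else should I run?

Yes, it points to caspases. With *S. aureus* in epithelial cells, that reading can fail because Z-VAD-fmk also inhibits staphopain A, a bacterial protease that promotes apoptosis-like death without changing early bacterial counts. However, *scpA* encodes staphopain A, and your strain lacks it, along with staphopain B. The drug cannot be protecting through either enzyme, so the ordinary workup is appropriate.

1. Quantify the effect. Subtract the corresponding uninfected value from each infected reading, and calculate protection as 1 − (drug LDH / DMSO LDH). Do this separately for at least three independent infections, with detergent-lysed wells to confirm that total LDH is comparable between treatments.

2. Plate intracellular bacteria shortly after lysostaphin treatment and again before lysis begins. Similar counts with drug and DMSO will argue against the treated cells simply having a lighter infection.

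3. Blot your lysates for cleaved caspase-3 and cleaved PARP, using staurosporine-treated cells as a positive control. The drug should reduce PARP cleavage if it is blocking executioner caspases.

4. Confirm the result genetically. This is your most valuable addition, because Z-VAD-fmk can also inhibit host cathepsins and calpains. Infect caspase-3/7 double-knockout cells alongside the parental line, with and without drug. If those caspases account for the protection, the knockout should release less LDH and gain little further benefit from treatment.

5. Film infected cells with a caspase reporter and a membrane-impermeant dye. Caspases that drive lysis should become active before the dye enters.

For now, you can write: "Z-VAD-fmk reduced LDH release by about half at twelve hours, consistent with caspase involvement." If the knockout and imaging agree, describe the death caused by this strain as at least partly caspase-dependent.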